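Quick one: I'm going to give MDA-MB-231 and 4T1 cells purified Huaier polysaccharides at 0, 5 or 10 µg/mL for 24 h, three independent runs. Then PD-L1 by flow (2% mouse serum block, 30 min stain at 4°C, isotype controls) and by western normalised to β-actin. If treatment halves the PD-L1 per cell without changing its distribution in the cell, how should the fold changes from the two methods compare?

I start with what each method sees. Flow on intact cells measures surface PD-L1 per cell, while the western measures total PD-L1 relative to actin. If the total halves and the distribution stays the same, the surface pool halves too, so both are tracking the same proportional change.

I wonder whether toxicity could pull them apart, since dying cells can be gated out of flow but still contribute to a lysate. That would take substantial death or a marked change in actin per cell. At only 5 to 10 µg/mL of polysaccharide for 24 hours, I think that is unlikely, and a viability dye and cell count would show it.

I also need to allow for background fluorescence, which doesn't halve with the antigen. If untreated cells read 300 and the isotype reads 100, treated cells would read 200, giving a raw ratio of 0.67 but a corrected ratio of 0.5. This matters most for 4T1, where basal PD-L1 can be low, and the planned isotype controls provide the correction.

So I expect both methods to give about 0.5 relative to untreated cells in each line, agreeing within experimental error, with the western probably noisier. I'd calculate the flow ratio from isotype-subtracted median fluorescence of live single cells rather than percent positive, and quantify the full glycosylated PD-L1 signal and actin within the blot's linear range.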